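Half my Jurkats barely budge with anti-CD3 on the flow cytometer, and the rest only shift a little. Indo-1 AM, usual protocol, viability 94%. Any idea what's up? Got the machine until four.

My first bet is weak stimulation, either from insufficient crosslinking or from Jurkats that have lost surface CD3. Run one tube with 1 µM ionomycin now, and start a CD3 stain on an unstimulated aliquot.

If ionomycin shifts nearly everything strongly, the dye and optics are fine. Warm each tube to 37°C for five minutes and check that the buffer has 1 to 2 mM calcium, since cold cells or plain PBS blunt the response. Record 30 seconds of baseline, add OKT3 or UCHT1 at 5 to 10 µg/mL, mix well and record for five minutes. If that's weak, add about 10 to 20 µg/mL anti-mouse IgG to crosslink it, or try another antibody vial.

If the stain shows a large CD3-low population, that probably explains your nonresponders, and you'll need an earlier passage or a sort for CD3-high cells.

If ionomycin is weak too, check buffer calcium, then the UV laser and filters (about 400 and 500 nm). Plot violet/blue against time on linear scales, with both channels on scale. Very bright cells may be overloaded and buffering the rise, so reload at 1 to 2 µM for 30 minutes.

Start that fresh batch now so it's ready before four, and flush thoroughly after ionomycin, because carryover will trigger the next sample.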